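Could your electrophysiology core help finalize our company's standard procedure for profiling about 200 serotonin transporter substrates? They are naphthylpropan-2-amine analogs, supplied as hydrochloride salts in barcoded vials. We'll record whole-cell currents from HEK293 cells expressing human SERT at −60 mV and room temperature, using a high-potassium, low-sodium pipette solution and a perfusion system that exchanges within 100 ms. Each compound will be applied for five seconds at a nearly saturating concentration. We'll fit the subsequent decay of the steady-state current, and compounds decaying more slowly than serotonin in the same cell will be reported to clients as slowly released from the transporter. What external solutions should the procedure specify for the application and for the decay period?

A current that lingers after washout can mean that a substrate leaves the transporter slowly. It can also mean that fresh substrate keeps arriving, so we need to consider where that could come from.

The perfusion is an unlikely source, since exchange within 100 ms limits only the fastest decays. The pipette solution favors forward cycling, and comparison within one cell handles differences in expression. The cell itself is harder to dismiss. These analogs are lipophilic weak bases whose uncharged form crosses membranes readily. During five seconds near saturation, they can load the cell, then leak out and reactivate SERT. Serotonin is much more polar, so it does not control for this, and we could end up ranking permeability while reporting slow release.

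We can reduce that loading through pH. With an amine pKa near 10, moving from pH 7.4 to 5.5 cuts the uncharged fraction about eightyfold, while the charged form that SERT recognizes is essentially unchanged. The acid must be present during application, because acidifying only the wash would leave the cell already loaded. We have been assuming that less loading means negligible loading. Would the trace tell us otherwise? It would not, since a transporter restarted by escaping compound carries the same current as one finishing its last cycle. We need to prevent new cycles. Saturating cocaine does so by occupying transporters once they return outward, leaving any delay in release or return still measurable.

The eightyfold figure cannot tell us how large the leftover artifact is. It took experiments, so far limited, to find that it can explain all of their apparent slowness at pH 5.5. Outcomes differ from lab to lab, so we should check ours.

Use 140 mM NaCl, 3 mM KCl, 2.5 mM CaCl₂, 2 mM MgCl₂, 20 mM glucose and 10 mM MES, pH 5.5, throughout. Add compound for application, then replace it directly with 100 µM cocaine for decay, including for serotonin. At setup, verify that serotonin responds well at this pH, and wash a handful of analogs both with and without cocaine to see how serious the rebinding risk is here.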